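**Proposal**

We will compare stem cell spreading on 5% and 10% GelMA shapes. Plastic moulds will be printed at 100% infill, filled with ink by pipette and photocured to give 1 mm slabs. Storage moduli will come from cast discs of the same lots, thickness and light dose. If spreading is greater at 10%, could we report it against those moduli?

**Review**

Printing and cast-disc moduli appear together here, which made me ask whether the reference represents the specimen. When the two differ in composition, predictions drift towards the reference. GelMA extruded into a gelatin microparticle bath can be more than an order of magnitude softer than its casting, probably because particles lodge inside and later melt away.

That mismatch requires the gel to be formed differently. In your plan, only the plastic is printed. The GelMA never meets a bath, and is cast and cured just as the discs are.

You can therefore use the disc values without a printing correction. Report greater spreading on the more concentrated gel, giving both measured bulk moduli, and describe its link to stiffness as an association, since concentration also changes adhesion-site density.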